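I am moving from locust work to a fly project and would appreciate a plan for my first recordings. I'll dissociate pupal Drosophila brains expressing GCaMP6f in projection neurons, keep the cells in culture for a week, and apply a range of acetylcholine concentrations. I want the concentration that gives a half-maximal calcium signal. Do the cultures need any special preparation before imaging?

Your usual saline rinse is enough. Indicator choice needs special care when you bulk-load cultured migratory locust neurons, because several common AM dyes give little usable signal and active cells can appear quiet. That is the setting for starting with Cal-520 AM and verifying it with an ionophore. Your fly neurons make GCaMP6f themselves, so the signal does not rely on dye uptake, ester cleavage or dye retention.

Let the cultures settle in recording saline, find the expressing cells and keep illumination low. Record a baseline and a vehicle application. Deliver brief acetylcholine pulses in varied order, washing until fluorescence recovers, and repeat a reference concentration periodically to track rundown. A final high-potassium pulse makes a convenient check of excitability.

Subtract background and express each peak as a change relative to the preceding baseline. Fit a Hill curve to obtain the half-maximal concentration, treating independent cultures as your replicates. Go ahead with GCaMP6f as you intended.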